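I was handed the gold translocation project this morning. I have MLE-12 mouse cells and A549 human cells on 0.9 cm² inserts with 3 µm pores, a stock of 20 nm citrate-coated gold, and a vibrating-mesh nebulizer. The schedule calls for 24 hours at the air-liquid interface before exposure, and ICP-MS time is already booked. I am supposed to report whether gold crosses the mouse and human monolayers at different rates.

The usual first move would be to match the deposited dose, check for leaks and compare basal gold. But my cells will have spent a day making their own surface liquid, and one line could end up with several times as much. Its gold would start more dilute and farther from the cells, and I might mistake a late arrival for slow transport.

So depth comes first. I will seed about ten extras per line and keep them away from barrier tests that add liquid on top. I will take off the apical medium the same way throughout, log the time, and gently scrape off any cells underneath.

At exposure time, I will measure what a micropipette recovers from the unrinsed extras. Depth in µm is 10 × µL / cm², so each microliter represents about 11 µm here. I want a mean and standard deviation for each line. Under roughly 10 µm, I must settle for an upper bound or book the confocal. Published depths will not do, since my media may differ.

Next I will measure the liquid the nebulizer deposits and add its depth. Starting concentration in µg/mL is then 10 × dose (ng/cm²) / total depth (µm).

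I also need a dose pilot, because gold concentrated in a shallow film might agglomerate. My working dose must be quantifiable basally and lie where the translocated fraction is flat with dose in both lines.

Stray aerosol can get around the monolayer, so I will wash the undersides and move to clean plates immediately. At 2 and 24 hours, I will collect three samples: two combined apical rinses, the cells and the basal medium. I will check their sum against empty-well deposition, allowing that a quarter or so may go missing.

If the deeper culture keeps gold on top longer and later closes the gap, I will suspect the liquid. That link is unproven and has no validated correction, so I would then change the depth, retest the barrier and see whether the lag moves with it.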